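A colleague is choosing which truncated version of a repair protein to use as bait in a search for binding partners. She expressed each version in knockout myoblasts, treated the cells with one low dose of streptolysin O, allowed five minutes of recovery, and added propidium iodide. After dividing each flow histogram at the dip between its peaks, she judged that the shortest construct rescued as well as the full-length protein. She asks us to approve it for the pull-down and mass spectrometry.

The choice of bait depends on that rescue being complete, which this analysis cannot establish. A weakly active construct could leave cells faintly permeable yet still below the dip. She might then search for partners with a protein missing an important binding region.

She should begin by laying each histogram over its toxin-free control, looking for a displaced dim peak or cells of middling brightness. The cutoff should move to the 99th percentile of each line's living, unwounded population and stay there.

Reanalysis alone may be insufficient, because even a sluggish construct might mend light damage in five minutes. I would repeat the assay with empty vector, full-length protein and the truncation over approximately 50–300 ng/ml, stopping repair on ice after one to two minutes, before staining. She should tabulate all cells above the cutoff at each dose, listing intermediate and bright cells separately. Calcium-free samples will define bright and show whether wounding was comparable.

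I would approve the bait if it matches full-length protein at doses where full-length rescue starts to falter. Laboratories have not consistently found such hidden defects, so she should confirm the outcome by microscopy of adherent cells.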